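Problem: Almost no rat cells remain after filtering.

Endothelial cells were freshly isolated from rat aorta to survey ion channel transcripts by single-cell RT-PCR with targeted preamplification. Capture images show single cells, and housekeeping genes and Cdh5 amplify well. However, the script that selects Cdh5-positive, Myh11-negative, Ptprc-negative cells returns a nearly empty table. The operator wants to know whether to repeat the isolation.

Check Myh11 levels first. Preamplification can reveal traces in genuine endothelium, which a yes-or-no filter rejects. Evidence is limited and comes from mice, so plot your candidates beside smooth muscle from the same rat aortas.

If candidates are uniformly much weaker, place a cutoff halfway between the groups' median Cts, within a clear gap. Retain Cdh5-positive cells whose Myh11 amplifies later or never, and mark overlaps as ambiguous. Verify that they express Adgrf5 and Adgrl4 with little Lgr6 or Mrgprf, after checking that the latter pair marks your rat muscle cells.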